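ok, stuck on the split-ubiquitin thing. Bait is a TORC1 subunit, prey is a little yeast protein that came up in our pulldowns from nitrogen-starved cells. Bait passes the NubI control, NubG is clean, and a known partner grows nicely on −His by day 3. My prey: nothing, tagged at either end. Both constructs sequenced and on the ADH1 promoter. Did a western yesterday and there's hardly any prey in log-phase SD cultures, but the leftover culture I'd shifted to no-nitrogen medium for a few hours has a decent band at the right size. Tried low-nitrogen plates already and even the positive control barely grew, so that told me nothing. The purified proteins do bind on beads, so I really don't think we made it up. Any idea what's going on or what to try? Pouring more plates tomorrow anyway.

Your prey is probably degraded while nitrogen is plentiful, so there's hardly any on your assay plates. ADH1 is driving it in both conditions, which points away from transcription. Binding could also need the starved state, though the bead result makes that less likely.

For tomorrow, pour plates with MG-132, which can protect the prey from the proteasome while cells still grow. Per liter of 55°C agar, add 5 ml of 15 mM MG-132 in DMSO (75 µM final) and 0.3 ml of 10% SDS (0.003%, needed for uptake). Make −Leu/−Trp and separate −His and −Ade selections, plus DMSO/SDS-only copies. Spot tenfold dilutions with your controls, and look for growth above NubG after three days at 30°C.

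The dose is a starting point, so lower it if the drug slows your controls. Blot treated cells before trusting a negative, since this won't stop vacuolar degradation. I'd skip rapamycin, which perturbs your bait and may leave degradation running at doses that allow growth.

If the prey stays faint, try −His and +His plates with 0.1% proline replacing ammonium sulfate (use ammonium-free YNB), which usually supports slow growth. Or use lacZ, if your strain has it. Grow to mid-log, wash, split into SD and no-nitrogen medium, and sample at 0, 2, 4 and 6 hours for β-galactosidase and a western. Include the known partner, NubI and NubG, since starvation also reduces reporter synthesis.

Failing those, a cycloheximide chase in fed versus starved cells will check turnover, and short truncations may give you a stable prey that still binds. If prey is plentiful but the reporter stays silent, suspect tag geometry and go to reciprocal co-IP from starved cells.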